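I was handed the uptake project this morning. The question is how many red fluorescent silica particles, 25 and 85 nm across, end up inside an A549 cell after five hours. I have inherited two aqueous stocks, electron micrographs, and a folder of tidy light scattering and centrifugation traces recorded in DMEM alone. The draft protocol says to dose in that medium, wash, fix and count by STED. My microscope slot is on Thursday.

What catches my eye is "DMEM alone", backed only by measurements made without cells. Unprotected by serum, silica can pile into micrometre-sized lumps on membranes despite those traces. Lumps would saturate the photodiodes and give watershed nothing to split, and turning down excitation would cost me the single particles.

I will therefore make fresh dilutions in DMEM with 10% fetal bovine serum, at roughly 1.2 and 50 µg/mL respectively, giving about 9 × 10¹⁰ particles/mL each. Each well of my 12-well plate gets 1 mL for five hours at 37 °C, followed by two washes and fixation.

Repeating the light scattering will not settle anything, because serum proteins obscure 25 nm particles. Thursday will be a pilot instead. If I see clumps on cells, I will cut the dose. If spots are separate and lactate dehydrogenase release indicates intact membranes, I will deconvolve whole-cell stacks, apply Otsu thresholds and watershed, and count fully internal objects. I must label these "objects per cell, with serum", since one spot may contain several particles.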